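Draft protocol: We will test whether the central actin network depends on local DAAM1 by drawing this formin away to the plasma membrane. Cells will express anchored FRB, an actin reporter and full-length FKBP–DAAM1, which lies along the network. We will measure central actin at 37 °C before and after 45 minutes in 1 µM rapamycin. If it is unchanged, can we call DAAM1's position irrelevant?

Comments: The draft treats supplying a destination as equivalent to moving the protein. Transport also depends on the cargo, and when it fails, the protein appears to have no effect. A nuclear signal adequate for Cas9 gives poor editing with the nuclease MAD7 in one yeast, possibly through weak delivery.

Here, the network under study probably holds on to DAAM1. Rapamycin alone removes very little, so you could declare its position irrelevant without having changed it. DAAM1 must be released first, which makes this a test of network rebuilding rather than maintenance.

1. After baseline imaging, apply 500 nM latrunculin A plus 1 µM rapamycin.
2. Image each minute for about 15–20 minutes, until actin nodes form and the fusion reaches the membrane.
3. Wash three times within three minutes, keeping rapamycin in the warm medium.
4. Follow regrowth immediately, comparing central actin with that in cells pulsed and washed without rapamycin.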